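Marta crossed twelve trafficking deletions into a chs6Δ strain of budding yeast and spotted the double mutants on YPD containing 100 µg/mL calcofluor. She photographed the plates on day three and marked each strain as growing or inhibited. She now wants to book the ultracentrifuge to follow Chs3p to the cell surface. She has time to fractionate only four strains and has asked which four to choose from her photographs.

Marta should retest all twelve before choosing. At 100 µg/mL, YPD plates can inhibit trafficking mutants that have no extra chitin, so she could fractionate the wrong strains. Simply dropping to 50 µg/mL on YPD can hide partial suppressors.

She should switch to synthetic complete agar with 50 µg/mL calcofluor. Cells reportedly make more chitin on this medium, which may bring modest restoration into view. Each liter must include 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, added after sterilizing and before the dye, which otherwise precipitates.

The supporting evidence is limited to one background, so she should first check that her plates inhibit the weak suppressor chs6Δ apl6Δ while sparing chs6Δ and the nonspecific control chs6Δ apl1Δ. She can then spot tenfold dilutions with and without dye, incubate at 30°C, and score on days two and three.

Any strain with reproducible, dye-dependent inhibition relative to chs6Δ deserves a chitin assay, even if it grows well on YPD with dye. The four should come from those whose chitin has risen.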